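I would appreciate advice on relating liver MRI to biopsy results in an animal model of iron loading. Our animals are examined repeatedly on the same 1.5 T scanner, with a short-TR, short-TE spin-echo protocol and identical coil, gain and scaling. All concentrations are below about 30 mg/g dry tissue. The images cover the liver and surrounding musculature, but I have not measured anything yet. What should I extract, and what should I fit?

Use the liver's own mean intensity as your predictor, without dividing it by muscle. A reference tissue is useful when the image scale varies between examinations. Yours is steady, so a ratio may simply import the muscle's variability, particularly with short TR and iron in your range.

Take the mean, S, from a vessel-free, artifact-free patch of central liver about 10 mm square. Model ln(iron) as a + b × S, including a random animal effect and allowing residual variance to vary with signal. Exponentiate the fitted value to obtain iron.

Measure a similar patch of paraspinal muscle too, because the evidence for omitting it is narrow and you should verify the choice. Fit the ratio in the same form, exclude each animal in turn, and compare percentage errors against biopsy. Stay with liver alone unless the ratio's errors are smaller.

Finally, monitor stability with a phantom. A curve in raw intensity units will not survive altered hardware, gain or scaling, and applying it to patients would require separate validation.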